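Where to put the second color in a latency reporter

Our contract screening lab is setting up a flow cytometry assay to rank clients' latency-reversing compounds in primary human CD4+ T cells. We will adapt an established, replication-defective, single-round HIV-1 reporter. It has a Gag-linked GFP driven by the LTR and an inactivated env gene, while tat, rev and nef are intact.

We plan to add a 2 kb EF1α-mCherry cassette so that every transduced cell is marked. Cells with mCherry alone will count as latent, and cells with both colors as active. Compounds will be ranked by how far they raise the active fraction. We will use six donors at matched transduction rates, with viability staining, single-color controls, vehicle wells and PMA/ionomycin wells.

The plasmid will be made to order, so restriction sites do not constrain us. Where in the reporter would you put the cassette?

Genome length constrains this design. HIV-1 RNA is about 9.2 kb, and GFP plus your cassette takes it to nearly 12 kb, where I would expect a substantial loss of titer. That makes the dead env gene tempting, since replacing part of it would recover some space.

However, env is also the intron that must be removed to make tat and rev messages. Full-length EF1α brings its own splice donor and acceptor, which could divert those messages and make a competent provirus look latent, though results on whether a cassette here creates artificial latency differ between labs. An mCherry transcript starting there would also carry the downstream env sequence, including the Rev response element and sequences that favor nuclear retention. Your marker could then become partly dependent on Rev, leaving it dimmest in the latent cells you need to count. Single-color controls would not reveal that, and matching transduction by mCherry would carry the same bias. Reversing the cassette introduces a different risk, because it sends antisense transcription toward the 5′ LTR.

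The nef position largely avoids these problems. It lies beyond the tat and rev coding exons and the response element, so mCherry gets a short message ending at the normal 3′ LTR polyadenylation site. You lose Nef, but a pseudotyped, single-round reporter does not need it for integration or Tat-driven expression. Nef can influence T cell signaling, so absolute active fractions may shift, but every compound will be compared with vehicle on the same background. Interference between EF1α and the LTR is possible at either site, so it does little to decide between them.

I would put the cassette in place of the start of nef, in the same orientation as the viral genes and without its own polyadenylation signal, which would truncate the genomic RNA. I am fairly confident of that position, though less sure what titer you will get.

When you order it, remove only the nef sequence upstream of the polypurine tract, keeping that tract, its adjacent T-rich stretch and all of U3, because nef overlaps these elements and reverse transcription copies that U3 into the promoter you are assaying. If env is still essentially full length, recover about a kilobase by deleting gp120 sequence between the end of vpu and the response element.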